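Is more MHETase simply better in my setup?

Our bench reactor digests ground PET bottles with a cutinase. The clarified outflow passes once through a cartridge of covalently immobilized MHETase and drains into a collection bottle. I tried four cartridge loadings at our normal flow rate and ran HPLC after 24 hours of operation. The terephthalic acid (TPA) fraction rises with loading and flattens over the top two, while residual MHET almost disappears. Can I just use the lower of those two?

Yes. What settles it is that your liquid passes through the cartridge once and goes to collection. The MHETase cannot reach the plastic, and nothing it does feeds back into the reactor.

A 24-hour comparison can mislead when the MHETase is free in the digestion itself. Small amounts may then slow the cutinase from the beginning, whereas the reward for removing inhibitory MHET comes much later. You can get cleaner TPA but less depolymerization at 24 hours, and a best intermediate dose only at about 48. Not every lab sees this, so anyone mixing the enzymes should check several times against a cutinase-only control.

Yours is an ordinary cartridge-sizing problem. For each loading, calculate MHET removal as 1 − (outlet MHET/inlet MHET), making sure the feeds were comparable. Check that total moles of TPA and its esters match across the cartridge. Then use the smallest loading that meets your purity target at working flow, and keep monitoring the outlet so that you know when the cartridge is wearing out.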